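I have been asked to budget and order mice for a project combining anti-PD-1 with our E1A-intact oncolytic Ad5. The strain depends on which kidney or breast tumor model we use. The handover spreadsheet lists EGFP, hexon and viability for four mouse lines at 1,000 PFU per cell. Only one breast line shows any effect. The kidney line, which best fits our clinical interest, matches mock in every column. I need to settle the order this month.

Most people would order for the green line. But infection can stall early in mouse cells, and dark lines may still raise MHC I and CD80 and respond in vivo. Before ordering, I will blot for E1A at 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell, with immediately washed and permissive human controls. New E1A keeps a line. I will drop only those negative at the top dose while the positive control works. The evidence covers just one pairing, so I will budget an efficacy pilot.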